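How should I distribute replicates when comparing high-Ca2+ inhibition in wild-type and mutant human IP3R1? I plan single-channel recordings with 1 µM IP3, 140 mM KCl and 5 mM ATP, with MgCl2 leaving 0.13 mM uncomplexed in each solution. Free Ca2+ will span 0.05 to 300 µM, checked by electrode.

Best answer: Errors in calculated Ca2+ often spoil such curves, but your electrode check covers that. Before allocating patches, ask whether another regulator is high enough to flatten the comparison, since saturating one input can obscure defects in the response to another. Your 5 mM ATP looks like a candidate: in Mg-free solution, it can make an inhibition-defective mutant close like wild type.

That requires saturating free ATP, however. Your magnesium leaves only 130 µM, close to the receptor's EC50 of about 150 µM, so the recipe can stand.

Start with three or so recordings per concentration to locate the wild-type falling limb, extending the range if necessary. Spend the remaining patches there, equally between genotypes, and fit activation and inhibition separately.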